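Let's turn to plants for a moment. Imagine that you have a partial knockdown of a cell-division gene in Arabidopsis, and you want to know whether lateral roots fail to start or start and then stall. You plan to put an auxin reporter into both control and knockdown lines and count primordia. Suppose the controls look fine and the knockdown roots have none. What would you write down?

Write that plants carrying both constructs lack primordia, because that is all you would know. In the fly eye disc, partial Cdc16 knockdown gives a morphogenetic furrow that starts but advances poorly. Add one particular dpp-lacZ reporter and it never forms, though reporter-only discs make a furrow. Putting the reporter in both groups hides that interaction inside the apparent knockdown effect.

Why would a reporter do that? Possibly its extra copy of dpp regulatory DNA dilutes Dpp's activation of its own gene. It could also be the insertion site or genetic background. You needn't choose, because animals without the reporter reveal the knockdown's own effect under any of these explanations.

That fly combination doesn't establish what happens in roots, so check yours. Grow knockdown siblings with and without the reporter side by side, under conditions where the defect can still worsen. Clear the roots and count primordia by anatomy. If the groups consistently differ, the reporter or something inherited with it is a modifier. Then take your answer, failure to start or stalling, from the plants without it.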